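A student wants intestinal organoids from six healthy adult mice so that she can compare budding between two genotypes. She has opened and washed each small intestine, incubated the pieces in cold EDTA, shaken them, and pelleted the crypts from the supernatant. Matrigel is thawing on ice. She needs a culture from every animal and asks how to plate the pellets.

Each culture arises from the released cells that manage to grow, so seeding depends on what was released. Adult cells freed by collagenase/dispase from the leftover wall often fail when embedded directly. They should attach to set Matrigel from liquid medium for an hour before being covered. These pellets, however, are EDTA-released crypts, which carry active stem cells and grow readily inside gel. An attachment step is therefore unnecessary. Mix the crypts into cold Matrigel, set ordinary domes at 37°C, add EGF/Noggin/R-spondin medium, and compare budding as planned.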